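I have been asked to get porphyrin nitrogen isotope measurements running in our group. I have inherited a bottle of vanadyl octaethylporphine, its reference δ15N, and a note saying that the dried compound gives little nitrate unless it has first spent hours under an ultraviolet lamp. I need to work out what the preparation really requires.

My first question is how much base lay behind that note. Insolubility sounds convincing, but persulfate with ample hydroxide converts this compound almost entirely, so a weak recipe is the likelier culprit. I will autoclave dried aliquots in 0.05 M potassium persulfate made up in 0.5 M NaOH, counting on four nitrates per molecule. Padding the aliquots for poor recovery would just overshoot. The evidence is thin, so I will confirm that irradiated and unirradiated splits match in yield and δ15N. Natural samples keep the lamp until they pass that test themselves.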